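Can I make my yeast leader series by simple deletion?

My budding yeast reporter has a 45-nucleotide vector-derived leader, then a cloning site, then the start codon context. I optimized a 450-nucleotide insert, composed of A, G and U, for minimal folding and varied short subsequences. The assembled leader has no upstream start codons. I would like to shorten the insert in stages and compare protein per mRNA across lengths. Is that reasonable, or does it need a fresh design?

Yes, go ahead with the deletions. Shortening a folding-optimized sequence misleads when optimization has enriched repressive cytosine-rich motifs, so that each longer construct carries more inhibition. Your insert has no cytosine, so those motifs cannot build up as it lengthens. Your cloning site also leaves the cap-proximal region and start context unchanged. The remaining work is routine.

1. Choose insert sizes that give total leaders of about 50 to 500 nucleotides. Read through the fixed ends and each new junction for repressive motifs or accidental start codons.

2. Run a partition function calculation on every complete mRNA, with its coding region and 3ʹ UTR. Deletions can create new pairing partners, so move an endpoint if the leader is no longer almost entirely unpaired.

3. Record base composition and motif counts by size. A motif should occur about as often as the length multiplied by the product of its base frequencies, which gives zero in your insert for anything containing cytosine. Note adenine-rich tracts, which help translation slightly and could flatten the curve.

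4. Make an independent insert at one size. Judge its identity to the first against shuffled copies, since skewed composition can push chance identity past 50%. Matching output makes an individual oddity unlikely, although it cannot test rules common to both.

5. Put a stable 20-base-pair stem well downstream of the cap in one control. Scanning-dependent output should fall by an order of magnitude or more.

6. Map the transcript starts, then graph protein per mRNA against length as you intended.

Losing about half across the range would be unsurprising, although that figure comes from a single reporter in normal growth. Revisit particular segments if the curve plunges, levels off or turns upward. Otherwise, read a gentle decline as a modest length cost. It would suggest that scanning is not the slow step, while leaving both diffusion and motor-driven movement possible.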